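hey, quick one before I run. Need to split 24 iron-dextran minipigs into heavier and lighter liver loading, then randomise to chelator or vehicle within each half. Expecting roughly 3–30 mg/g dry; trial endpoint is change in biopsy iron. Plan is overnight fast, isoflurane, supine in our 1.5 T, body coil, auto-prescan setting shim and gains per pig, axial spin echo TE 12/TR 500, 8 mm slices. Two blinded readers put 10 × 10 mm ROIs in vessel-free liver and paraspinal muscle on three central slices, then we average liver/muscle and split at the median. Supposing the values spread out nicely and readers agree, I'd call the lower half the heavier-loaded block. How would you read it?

Iron speeds transverse relaxation, so heavier loading should give a lower liver-to-muscle ratio. What I want to know is whether anything could scramble that order while leaving a good spread and agreeing readers.

My first worry is the liver signal reaching the noise floor. As a rough estimate, liver T2 at 1.5 T falls from around 17 ms at 3 mg/g to 6 ms in the middle of your range and 4 ms at the top. A 12 ms spin echo would retain roughly a half, a seventh and a twentieth of the signal. The heaviest pigs may bunch together, but they would still land in the darker half, and those near the median should remain measurable. A gradient echo at that TE would worry me much more. Iron also shortens T1, which brightens liver at TR 500, but T2 loss should dominate across this range.

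Next I'd question the per-pig prescan. Receiver gain scales liver and muscle together in the same image, so it cancels in the ratio. The spin echo refocuses static shim differences, and the body coil avoids the steep sensitivity gradient of a surface coil.

The muscle reference could mislead both readers equally if it contained an iron-dextran injection deposit. Nothing you describe puts injections at that level, though, and a deposit should be conspicuous. Diffuse muscle uptake should be small beside a tenfold range in liver iron. Breathing artifacts could swap a few pigs near the median, but you randomise within each half and measure the endpoint by biopsy, so those swaps would cost a little balance without biasing the treatment comparison.

I'd read it as you do, with the lower-ratio half as the heavier-loaded block, and go ahead as planned. I'm fairly confident the remaining risk is limited to a few borderline assignments.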